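Does purifying two things together tell you how they are joined? Consider the chaperone Hsp70, recovered with stalled, salt-washed ribosomes. It seems to be holding the unfinished protein, but can instead contact a ribosomal protein, probably bared by the wash. Recovery alone gives no address. That brings me to your proposal.

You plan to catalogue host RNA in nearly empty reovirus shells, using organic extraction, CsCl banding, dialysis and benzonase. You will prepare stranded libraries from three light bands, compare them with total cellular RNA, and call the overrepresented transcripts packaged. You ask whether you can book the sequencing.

You too would be assigning an address from joint recovery, which sweeps in outsiders. Your RNA is the chaperone, the shell is its presumed partner, and other cellular material in the band is the overlooked one. Anything that purification favours will look overrepresented against total RNA, and you would wrongly call it packaged.

Please add one arm first. Cellular RNA can pass through extraction, CsCl and benzonase with no capsid present, so even abundant rRNA would not demonstrate trapped ribosomes. Alongside each preparation, process the same number of mock-treated cells, and collect at the light band's position even if you see nothing. Digest and sequence identically. Choose candidates by enrichment over that fraction, initially eightfold with adjusted p below 0.01.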